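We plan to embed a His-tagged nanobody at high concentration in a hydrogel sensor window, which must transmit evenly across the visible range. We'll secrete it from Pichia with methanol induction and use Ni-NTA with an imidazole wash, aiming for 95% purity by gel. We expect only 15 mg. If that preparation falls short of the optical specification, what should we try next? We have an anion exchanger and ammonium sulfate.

Both of your fallbacks work best when product and impurity are separate things in solution. If the two are bound together, they tend to precipitate together and elute together, so each added step costs material while changing little. The useful move is then to hold the product still and loosen the association.

For a nanobody from methanol-induced Pichia, the likely optical offender is a yellow pigment attached to the protein, probably by hydrophobic, ionic and hydrogen bonds combined. It would cut violet and blue transmission even with an excellent gel. It persists through anion exchange, ammonium sulfate precipitation and 1 M NaCl. Activated carbon is worse: at 5%, expect to lose most of your protein and keep some color.

Look for a broad absorbance peak near 400 nm. If it is present, dialyze into PBS and rebind the nanobody to Ni-NTA. Working in 20 mM Tris, 150 mM NaCl, pH 8.0, follow the usual imidazole wash with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), then 30 without detergent, and elute with 300 mM imidazole. Buy that particular detergent, because Triton X-100 does nothing and Empigen helps only modestly.

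Recovery should be nearly unchanged by the wash, though experience covers few nanobodies. Try a small portion first, confirming antigen binding and no absorbance from 350 to 500 nm, and measure leftover LDAO if your hydrogel is sensitive to detergent.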